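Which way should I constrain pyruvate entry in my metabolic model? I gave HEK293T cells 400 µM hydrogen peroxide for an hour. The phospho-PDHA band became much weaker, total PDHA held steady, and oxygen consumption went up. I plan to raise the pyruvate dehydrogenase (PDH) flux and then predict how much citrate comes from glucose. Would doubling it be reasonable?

Your treatment is an oxidant, so PDH activity most likely fell. Peroxide reversibly oxidizes three cysteines in the E2 subunit, DLAT, and this inhibition can override PDHA dephosphorylation. The extra oxygen consumption can come from glutamine. Raising the flux would probably overestimate glucose-derived citrate.

Results differ between labs, so measure before setting the constraint. Assay PDH activity per milligram of protein in mitochondria isolated with phosphatase inhibitors and without reductants. Then feed carbon-13 glucose for five to ten minutes, and compare labeled citrate divided by labeled pyruvate between treated and untreated cells.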